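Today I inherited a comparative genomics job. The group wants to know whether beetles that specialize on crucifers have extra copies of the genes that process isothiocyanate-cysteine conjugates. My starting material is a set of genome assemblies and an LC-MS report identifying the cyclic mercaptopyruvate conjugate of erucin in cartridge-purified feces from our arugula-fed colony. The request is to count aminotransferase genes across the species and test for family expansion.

Everything I count depends on having the right family, and that choice rests on a purified sample. Cleanup can convert a 4-amino analogue into the reported hydroxy compound. The cysteine nitrogen might therefore have left on our bench, with no aminotransferase involved.

Before building trees, I need fresh feces analyzed without cleanup, beside feces from a precursor-free diet. I will look for an earlier reversed-phase peak, lighter by 0.984 Da, and see whether purification shrinks it while the hydroxy peak grows.

Then I will request a feeding with the [¹³C₃,¹⁵N]cysteine conjugate. If the amino peak moves four daltons and the hydroxy peak three, the precursor kept its nitrogen. I will need retention times, since their nominal masses will coincide.

That outcome would point me toward enzymes that oxidize amino groups, perhaps L-amino acid oxidases. Tissue assays varying oxygen and keto acid should guide the final choice. Keto acid dependence, with no amino form even in fresh samples or short incubations, would justify aminotransferases.

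This chemistry is documented only for sulforaphane in one beetle, without an identified enzyme, so I will allow for both routes.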